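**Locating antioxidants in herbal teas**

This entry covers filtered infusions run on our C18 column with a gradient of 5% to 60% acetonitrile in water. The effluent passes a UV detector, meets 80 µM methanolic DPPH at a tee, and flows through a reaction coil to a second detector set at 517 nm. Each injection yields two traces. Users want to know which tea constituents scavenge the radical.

1. Check where the reagent enters. DPPH injected through a water-rich gradient is partly or wholly reduced during separation, so such assays need a concentration series and often about 2.5 mM. Here it joins after the column, so that threshold does not apply.

2. Keep the reagent at 80 µM, freshly made and shielded from light. Millimolar reagent would raise the background absorbance and make small responses harder to see.

3. Run a solvent blank with both pumps on. The changing eluent can shift the baseline, and that drift should not be counted as activity.

4. Inject a known scavenger such as Trolox. Its dip at 517 nm confirms that the reagent works and gives the delay between detectors.

5. Inject the tea, subtract the delay and match each dip to a UV peak. A dip marks material that consumed radical in the coil.

6. Compare dip areas only at the same flow rates. Flow sets the reaction time, and slow scavengers may respond weakly.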